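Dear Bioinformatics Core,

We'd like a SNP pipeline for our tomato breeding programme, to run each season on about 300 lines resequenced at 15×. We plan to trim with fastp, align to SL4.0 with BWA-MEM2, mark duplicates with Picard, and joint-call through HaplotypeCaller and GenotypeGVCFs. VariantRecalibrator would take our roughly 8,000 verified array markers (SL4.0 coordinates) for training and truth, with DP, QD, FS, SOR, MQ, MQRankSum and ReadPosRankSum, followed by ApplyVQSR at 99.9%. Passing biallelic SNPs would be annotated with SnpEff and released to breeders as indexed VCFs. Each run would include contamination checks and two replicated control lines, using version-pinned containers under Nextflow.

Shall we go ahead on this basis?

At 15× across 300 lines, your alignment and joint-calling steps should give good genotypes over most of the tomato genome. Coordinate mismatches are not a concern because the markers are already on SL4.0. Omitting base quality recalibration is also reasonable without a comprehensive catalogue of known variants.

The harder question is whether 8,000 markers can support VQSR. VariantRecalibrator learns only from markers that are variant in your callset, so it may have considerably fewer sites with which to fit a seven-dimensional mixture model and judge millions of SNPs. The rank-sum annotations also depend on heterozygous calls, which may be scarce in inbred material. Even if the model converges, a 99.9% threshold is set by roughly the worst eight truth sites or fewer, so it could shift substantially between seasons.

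Several thousand sites may well be enough for a fit, and failure to converge would at least be visible. The dependence on the worst few is harder to notice, so it matters whether every verified marker is also well called in your data. Nothing in the plan ensures that. A SNP can be real and work on an array while its reads show low mapping quality, strand bias or weak quality for their depth.

If even one marker in a hundred is like that, you have about eighty poor sites, and the tranche can discard only eight. The cutoff must fall to admit the rest, along with every artefact in the genome that scores as well. The same sites also teach the model that such annotations belong to good variants. Breeders could receive many false SNPs while marker recovery looks excellent and the replicates agree on recurring errors.

I would keep VQSR but hard-filter the markers first. In each run, take their records from the raw joint calls and exclude any with QD below 2, FS above 60, MQ below 40 or SOR above 3. After checking that most remain, use that cleaned set for both training and truth, and apply the model to the raw callset at 99.9%.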